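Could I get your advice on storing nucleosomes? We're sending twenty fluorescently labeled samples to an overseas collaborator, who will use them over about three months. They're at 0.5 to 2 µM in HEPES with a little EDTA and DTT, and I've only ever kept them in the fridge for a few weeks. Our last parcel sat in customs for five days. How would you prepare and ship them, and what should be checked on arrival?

I'd ship them unfrozen, since well-assembled nucleosomes generally keep for three months at 4°C. Leave them undiluted, add fresh DTT and 0.01% NP-40 if the assay allows, and use low-binding screw-cap tubes wrapped in foil.

Book a 2 to 8°C shipper rated for at least a week, include a temperature logger, and send it on a Monday with customs paperwork agreed beforehand.

Keep backup aliquots with 20% glycerol, flash frozen and stored at -80°C, after testing one thaw. For fragile variants or longer storage, ship those instead, using a courier that replenishes dry ice.

On arrival, your collaborator should spin the tubes, measure DNA and dye absorbance, and compare a fluorescence scan of a 5% native gel with yours, looking for free DNA or aggregates. A monthly repeat will catch deterioration.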